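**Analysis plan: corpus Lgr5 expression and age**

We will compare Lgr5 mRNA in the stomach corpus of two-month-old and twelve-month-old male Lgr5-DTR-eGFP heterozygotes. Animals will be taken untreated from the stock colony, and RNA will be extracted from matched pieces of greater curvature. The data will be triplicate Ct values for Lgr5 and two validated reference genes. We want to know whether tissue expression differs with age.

**Choice of readout.** Bulk qPCR will be the sole measurement. Lgr5 mRNA can mislead in this line when it is used to confirm ablation after three daily diphtheria toxin doses. In that setting, with results varying by laboratory, it can stay level while chief cells disappear, so cell loss is scored by gastric intrinsic factor staining. Our animals receive no toxin, and expression itself is the outcome, so standard relative quantification answers the question.

**Calculation.** We will average the triplicates and define each animal's ΔCt as its Lgr5 Ct minus the mean Ct of the reference genes. The younger group's mean ΔCt will be subtracted to give ΔΔCt. Fold expression will be 2^(−ΔΔCt).

**Statistics.** The mouse will be the unit of analysis. We will compare ΔCt between ages with a two-sided Welch's t-test and convert the difference and its 95% confidence interval to fold change.

**Reporting.** We will plot every animal and present the result as Lgr5 expression in older corpus relative to younger corpus.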